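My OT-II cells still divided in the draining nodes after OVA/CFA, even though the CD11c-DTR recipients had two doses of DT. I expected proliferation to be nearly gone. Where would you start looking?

I'd start by checking which DCs are in the draining node while the OT-II cells are being primed. My bet is that some survived or came back. Depletion lasts only about two days, whereas CFA releases antigen for weeks and recruits new DCs and monocyte-derived cells. Migratory skin DCs, especially Langerhans cells, also deplete less completely than splenic DCs, and OT-II cells need very few.

Immunise a few DT and PBS mice and take draining nodes and spleen at 24 and 72 hours. Count resident DCs (CD11c-high, MHCII-intermediate), migratory DCs (CD11c-intermediate, MHCII-high) and CD64+ Ly6C+ cells. DCs remaining in both organs at 24 hours point to the toxin, dose or genotype, so confirm the mice and use a fresh aliquot at about 4 ng/g. An empty spleen with a populated node means local escape or recruitment. Good depletion at 24 hours but not 72 means rebound.

For rebound, give DT the day before immunisation and every one to two days afterwards. Sustained dosing needs CD11c-DTR marrow in wild-type hosts, because repeated DT kills intact mice. Bear in mind that those chimeras keep DT-resistant host Langerhans cells.

The next possibility is that the stimulus is strong enough to hide a real reduction. Try 1, 10 and 100 µg OVA with about 100,000 to 300,000 naive OT-II cells, and read at 60 to 72 hours. Compare absolute numbers and division index, since the percentage of dye-low cells saturates easily. Your existing files may already show that difference. If you used peptide, switch to whole protein, as peptide loads directly onto B cells and other MHCII+ cells. Include CFA without OVA to confirm that division is antigen dependent.

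If proliferation persists despite verified depletion, try a single dose of soluble OVA with LPS, which keeps presentation largely within the depletion window. Losing the response there would suggest that the CFA depot lets other or newly arriving cells take over.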